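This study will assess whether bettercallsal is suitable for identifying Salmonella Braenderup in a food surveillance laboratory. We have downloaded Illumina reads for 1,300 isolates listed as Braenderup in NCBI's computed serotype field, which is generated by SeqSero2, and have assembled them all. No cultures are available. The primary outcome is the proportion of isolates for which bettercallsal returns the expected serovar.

We will first rerun SeqSero2 ourselves, because stored calls may not reproduce. A few percent can shift, mostly towards one serovar, creating most of another tool's apparent errors. Evidence for that rate is narrow, so we will calculate concordance (matches divided by isolates compared) between all three sources.

For conflicts, we will build trees of the disputed antigen gene, including references and undisputed isolates, and cluster cgMLST profiles and gene content. Groups will be relabelled when these all support the local call. SISTR's cgMLST label will not arbitrate, since it can name an antigenically different relative Braenderup.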